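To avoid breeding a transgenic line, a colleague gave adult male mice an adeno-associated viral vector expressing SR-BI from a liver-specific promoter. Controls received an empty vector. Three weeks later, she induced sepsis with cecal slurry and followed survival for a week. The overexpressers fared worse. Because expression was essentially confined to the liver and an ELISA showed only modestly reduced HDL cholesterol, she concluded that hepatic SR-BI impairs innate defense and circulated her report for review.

The conclusion is premature. Mouse adrenals depend on HDL cholesterol, and hepatic overexpression can nearly empty them before infection, probably by diverting their supply. Inadequate corticosterone could therefore explain the deaths. The essential addition is steroid replacement, controlled within each vector group.

1. Measure reserves at baseline and 24 hours into sepsis, using about five mice per group. Stain adrenal cryosections with Oil Red O and calculate 100 × droplet area / cortical area. Counterstain to outline nearly blank cortices, and include control tissue in every batch. Plasma HDL cannot substitute for this. Check the ELISA against an enzymatic assay on the same samples, with sex-matched controls.

2. Compare septic corticosterone in about eight mice per group. A rise from baseline can still fall well short of the control response.

3. Randomize both vector groups to steroids or vehicle. Allow roughly 15 to 20 mice per arm for a large rescue, and more to test an interaction.

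4. Immediately after induction, inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline containing 3% dimethyl sulfoxide. Give half doses daily for four more days. Add a glucocorticoid-only arm to learn whether that suffices.

5. Compare each steroid arm with the vehicle arm carrying the same vector. Steroids can harm septic controls, closing the gap without rescuing anything. Improved survival in overexpressers suggests an adrenal contribution, provided the lipid and hormone results agree, since steroids also suppress inflammation directly. No improvement points toward other mechanisms.

The evidence is thin and concerns male transgenics with early, antibiotic-treated sepsis, so these checks must establish what happens with this vector and challenge. Repeat them for any new construct, because partial lipid loss alone does not establish insufficiency.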